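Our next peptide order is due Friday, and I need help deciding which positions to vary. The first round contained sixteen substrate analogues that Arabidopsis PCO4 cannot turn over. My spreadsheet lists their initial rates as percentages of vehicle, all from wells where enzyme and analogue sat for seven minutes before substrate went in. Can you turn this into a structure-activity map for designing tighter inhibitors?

Most people would rank those percentages and keep the substitutions giving the lowest values. However, preincubation with unreactive mimics can accelerate PCO4 several-fold, so your map could confuse weak inhibition with strong activation and discard your best lead.

Before ordering, remeasure all sixteen by adding enzyme to premixed analogue and substrate. Divide each initial rate by that of vehicle handled the same way. Confirm ratios clearly below one by dose-response in that same order, and build the map from these measurements. Run the seven-minute arrangement alongside, but analyze it separately as a test of prior exposure.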